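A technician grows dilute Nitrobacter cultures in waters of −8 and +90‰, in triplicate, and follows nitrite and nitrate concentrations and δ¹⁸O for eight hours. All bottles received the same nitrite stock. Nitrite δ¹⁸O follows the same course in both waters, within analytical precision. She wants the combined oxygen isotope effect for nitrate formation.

Fit all six bottles together. Nitrate draws two oxygens from nitrite and one from water, so new nitrate has δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E, where E is the combined effect.

Separate fits across graded waters matter when nitrite rapidly exchanges oxygen with water, because errors in modelling that exchange can make E vary with the label. Exchange would have pulled her two nitrite curves apart. They coincide despite a 98‰ difference between waters, so it is negligible. Integrate the expression over the nitrate produced and report one shared E with its uncertainty.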